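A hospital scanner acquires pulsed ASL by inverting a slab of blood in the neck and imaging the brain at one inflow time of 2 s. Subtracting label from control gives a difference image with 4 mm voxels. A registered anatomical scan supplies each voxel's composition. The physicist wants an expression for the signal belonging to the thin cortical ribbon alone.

Give cerebrospinal fluid (CSF) its own term, because labeled water reaches it too. Magnetization adds by volume, so gray, white and CSF fractions p and pure signals m give

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF.

Assuming m is constant over 5×5 voxels, stack their fractions into P. Least squares yields m = (PᵀP)⁻¹PᵀΔM.

Because CSF borders gray matter, deleting its column pushes its signal into mGM, adding roughly a tenth, or somewhat less for single-delay perfusion. Compare both fits, since only simulations establish accuracy. Arteries also occupy CSF spaces, so mCSF cannot measure exchange.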